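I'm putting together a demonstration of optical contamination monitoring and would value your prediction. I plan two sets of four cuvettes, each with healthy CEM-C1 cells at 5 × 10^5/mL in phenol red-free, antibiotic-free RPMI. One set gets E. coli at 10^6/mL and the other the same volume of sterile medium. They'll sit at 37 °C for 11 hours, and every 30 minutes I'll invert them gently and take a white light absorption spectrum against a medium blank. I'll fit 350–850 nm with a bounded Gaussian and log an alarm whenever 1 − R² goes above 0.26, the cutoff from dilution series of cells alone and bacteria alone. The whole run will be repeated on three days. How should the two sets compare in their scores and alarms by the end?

I'd expect all the inoculated cuvettes to pass 0.26 and alarm by 11 hours, while the controls stay near their starting scores without alarms.

Without antibiotics, E. coli should reach roughly 10^8/mL or more. Their scattering rises steeply towards short wavelengths, which will dominate the spectrum and spoil the bounded Gaussian fit.

Could the T cells do that alone? With a doubling time of roughly a day, they'll increase by only about 40%, mainly scaling the spectrum, which barely affects R². Small debris could alter its shape, but that would take extensive death, which is unlikely in healthy cultures over 11 hours. The sets should separate clearly on all three days.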